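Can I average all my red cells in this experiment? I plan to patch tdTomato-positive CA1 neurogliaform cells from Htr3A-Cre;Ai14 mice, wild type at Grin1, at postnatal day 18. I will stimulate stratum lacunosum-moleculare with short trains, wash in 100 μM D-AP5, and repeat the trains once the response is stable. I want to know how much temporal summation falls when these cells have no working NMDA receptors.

Most people would average the before-and-after change across all labeled cells, and that is right here. Sorting cells becomes necessary when Htr3A-Cre is used to delete floxed Grin1, because about half of labeled CA1 neurogliaform cells in those juveniles keep NMDA/AMPA ratios above 1. Your Cre only switches on the label. The receptors are blocked by a saturating drug in the bath, which acts regardless of any recombination. Calculate each cell's change in summation from its own baseline, pool the cells, and account for animal in the statistics as usual.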